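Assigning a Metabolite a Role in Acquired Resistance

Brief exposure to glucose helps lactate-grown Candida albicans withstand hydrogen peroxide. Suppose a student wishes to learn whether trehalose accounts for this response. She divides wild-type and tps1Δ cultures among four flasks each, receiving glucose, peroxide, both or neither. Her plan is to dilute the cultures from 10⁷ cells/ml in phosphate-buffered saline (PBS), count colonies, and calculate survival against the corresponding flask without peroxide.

A colony represents a cell that survived both the challenge and the handling. The mutant loses viability in PBS, an effect attributed, though not conclusively, to hypoosmotic shock. Writing d for the proportion that withstands dilution gives:

Observed survival = actual survival × d(with peroxide) / d(without peroxide).

Normalization works only when the two proportions are equal. Because injury and glucose may alter them, a harmful pretreatment can appear protective.

No general correction factor exists, so the student must measure recovery herself. She should dilute samples from all eight flasks into PBS, fresh medium and 1 M sorbitol, hold them for 20 minutes or her longest handling time, and express colony counts relative to medium. Unless sorbitol performs poorly, it should serve for every quench, wash and dilution of both strains. Four transfers of 100 µl into 900 µl yield about 100 colonies per 100 µl plated. Stressed samples need earlier dilutions plated too.

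She should also use marker-matched prototrophs and reduce the mutant's peroxide dose until changes in either direction are countable. Finally, she should assay trehalose before and after challenge, since accumulation may emerge only under stress.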